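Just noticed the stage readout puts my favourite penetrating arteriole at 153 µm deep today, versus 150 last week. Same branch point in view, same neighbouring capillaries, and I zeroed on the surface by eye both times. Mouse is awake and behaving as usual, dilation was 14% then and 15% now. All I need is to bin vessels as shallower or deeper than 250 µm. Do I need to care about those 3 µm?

No, those 3 µm don't matter. Zeroing on the surface by eye can easily vary by several microns, and the difference is comparable to the axial resolution of a typical two-photon image. The matching branch point and capillaries tell you that you're in the same place, and 14% versus 15% is ordinary repeatability.

The vessel is about 100 µm clear of your cutoff, so put it in the shallow bin and carry on. For any that land within 10 to 20 µm of the boundary, assign the bin once from the first session and keep it, so they can't switch groups between weeks.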